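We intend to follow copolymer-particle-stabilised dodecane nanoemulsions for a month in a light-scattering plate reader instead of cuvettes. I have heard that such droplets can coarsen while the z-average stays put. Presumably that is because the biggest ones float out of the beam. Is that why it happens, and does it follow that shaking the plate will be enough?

Start with the droplets. Ostwald ripening transfers oil from small ones to large ones, changing the size distribution. Light scattering condenses that distribution into a z-average, which, with PGMA–PTFEMA particles, can barely move in a month while polydispersity about doubles. Flotation is only a conjecture, and I cannot give you a firm reason for the mismatch, so shaking is no assured cure. What does follow is that you need the distribution itself. Overlay fresh and aged volume-weighted distributions from analytical centrifugation, and fail any formulation that broadens beyond replicate scatter.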